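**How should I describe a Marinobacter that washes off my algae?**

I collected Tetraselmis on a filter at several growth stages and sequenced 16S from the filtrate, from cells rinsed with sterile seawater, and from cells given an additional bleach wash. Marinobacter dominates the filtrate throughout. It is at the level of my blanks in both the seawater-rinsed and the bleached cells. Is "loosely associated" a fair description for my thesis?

Yes, it is. Caution is needed when a taxon stays abundant through rinsing and drops only after bleach. That pattern can hide an endosymbiont, perhaps through damage to internal DNA or loss of an extracellular stage, and it takes imaging to resolve. Your Marinobacter is already gone after plain seawater, which would leave internal bacteria and their DNA in place. Bleach therefore plays no part in your conclusion. Report its share in each fraction alongside the blanks, cite the contrast between filtrate and rinsed cells, and call it loosely associated.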